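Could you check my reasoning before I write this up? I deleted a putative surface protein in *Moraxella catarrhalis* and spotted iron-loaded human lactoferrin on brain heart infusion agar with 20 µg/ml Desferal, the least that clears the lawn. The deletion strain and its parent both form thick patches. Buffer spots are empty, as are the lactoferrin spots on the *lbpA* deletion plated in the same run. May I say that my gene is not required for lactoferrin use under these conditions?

Yes, go ahead. Barely clearing the lawn causes trouble when cells can still feed at the protein spot without its receptor, as can happen with transferrin. An essential gene can then appear unnecessary. Your *lbpA* strain failed on lactoferrin in the same run, so growth there does depend on the receptor.

Keep these plate conditions. Suspend each patch in 1 ml of buffered saline, compare OD600 across five or six replicates, and report the gene as dispensable for lactoferrin use, stating the medium and Desferal concentration.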